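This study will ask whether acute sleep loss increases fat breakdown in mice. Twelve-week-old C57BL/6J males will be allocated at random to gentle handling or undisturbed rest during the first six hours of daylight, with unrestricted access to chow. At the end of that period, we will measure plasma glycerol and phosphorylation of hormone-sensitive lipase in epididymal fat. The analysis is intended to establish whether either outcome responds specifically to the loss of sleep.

Preliminary intake and weight measurements will determine our contrasts, because laboratories' findings conflict. Deprived mice can become approximately 5% lighter without eating much more, or can more than double their intake, and fed controls alone account for neither.

Increased eating will trigger intake matching and repeat weighing. Reduced weight will trigger an additional sleeping group fasted to an equivalent loss. That control is provisional, since weight only roughly reflects energy balance. Responses shared with fasting will be classed as potentially metabolic. The remainder, though not cleared of handling stress, will advance as candidate sleep effects.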